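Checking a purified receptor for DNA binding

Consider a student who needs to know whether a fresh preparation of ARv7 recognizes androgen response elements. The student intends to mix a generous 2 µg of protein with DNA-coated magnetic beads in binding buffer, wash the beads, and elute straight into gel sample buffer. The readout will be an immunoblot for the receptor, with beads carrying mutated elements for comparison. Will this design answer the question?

It will, and a generous amount of protein is reasonable for the purpose. Caution about ARv7 input belongs to a similar-looking experiment in which the loaded beads go on to capture proteins from nuclear extract. There, about four times the best receptor input yields less coactivator, so the amount is best chosen by following a known coactivator through the complete procedure.

Here the beads go directly from binding and washing to elution. They never meet extract, and the only protein measured is the receptor itself. There is no coactivator recovery to lose, so the standard binding test applies.

1. Prepare equal portions of beads with intact response elements, with the same amount of mutated DNA, and with no DNA. The last portion reveals protein that sticks to the support.
2. Equilibrate all three in the same binding buffer, including the same amount of nonspecific competitor DNA in each.
3. Set aside a sample of the purified protein as an input reference. Add 2 µg of ARv7 to each tube and mix gently for the same time at the same temperature.
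4. Collect the beads on a magnet, save the supernatants, and wash every portion identically.
5. Elute in equal volumes of sample buffer. Run the eluates, supernatants and input reference on one gel, and blot for the receptor.
6. Compare the eluates at an unsaturated exposure, and repeat the test independently.

Some receptor in the supernatant is to be expected when protein is supplied in excess, and it does not mean that the preparation has failed. The informative comparison is between the intact elements and the two controls. The student should use the planned 2 µg and take clear, reproducible enrichment on the intact elements as evidence that the preparation recognizes its binding sites.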